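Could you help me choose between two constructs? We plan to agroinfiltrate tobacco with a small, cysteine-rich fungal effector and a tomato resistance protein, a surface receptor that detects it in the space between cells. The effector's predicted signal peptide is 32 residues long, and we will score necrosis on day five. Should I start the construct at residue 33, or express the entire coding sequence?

Deleting a segment on a prediction can take away more than the function you meant to remove, because neighbouring residues may have other jobs. With intracellular resistance proteins, where effectors are trimmed to keep them in the cell, a cut this far along can abolish recognition, probably by removing part of the mature protein.

That difficulty arises only when you have to prevent secretion and choose a boundary yourself. Your receptor meets its effector outside the cell. You need secretion, and the plant's signal peptidase will make the cut during export.

Use the entire coding sequence, signal peptide included, as is standard for surface receptors. Infiltrate it with and without the receptor, next to your usual positive control.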